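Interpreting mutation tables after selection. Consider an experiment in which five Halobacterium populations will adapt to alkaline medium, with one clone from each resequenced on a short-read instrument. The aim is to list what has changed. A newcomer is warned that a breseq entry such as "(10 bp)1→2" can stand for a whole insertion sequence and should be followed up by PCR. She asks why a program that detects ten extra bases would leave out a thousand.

The ten bases are easy to explain, because many insertion sequences copy a short target on arrival and end up between the two copies. In Halobacterium, on both the chromosome and a minichromosome, breseq can show only this duplication for an insertion of a kilobase or more.

Why the element is omitted is unsettled. One possibility is that short reads cannot cross it, while its internal reads map to copies elsewhere. Another is that the reference lacks the repeat annotations breseq needs, in which case adding them and rerunning could resolve many calls together.

PCR and sequencing work under either explanation, and they also distinguish insertions from true duplications made by replication slippage. For the alkaline-adapted clones, discard calls shared with the resequenced ancestor and list every remaining 1→2 duplication of about 8–11 bp as a probable insertion. Amplify each site from flanking primers, compare the band with the reference length, and Sanger-sequence the purified product. Enter the sequenced structure in the final mutation list.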